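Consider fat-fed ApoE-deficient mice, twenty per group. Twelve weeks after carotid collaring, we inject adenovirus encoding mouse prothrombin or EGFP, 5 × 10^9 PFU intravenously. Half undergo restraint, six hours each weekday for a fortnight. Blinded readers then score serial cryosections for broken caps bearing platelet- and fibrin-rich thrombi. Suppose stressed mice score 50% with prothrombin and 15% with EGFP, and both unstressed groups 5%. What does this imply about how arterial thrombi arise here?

My first question is whether extra circulating prothrombin could make clots regardless of the plaque. Prothrombin is a zymogen, so raising it increases thrombin generation mainly once something initiates coagulation. To explain these scores alone, it would have to raise them in unstressed mice too, yet both unstressed groups have one positive in twenty. The readers also require a broken cap beneath the thrombus, which argues against free-standing clots, while platelets and fibrin at the break argue against a sectioning tear.

I also wonder how much this combined endpoint can separate. Restraint can raise blood pressure and activate platelets, and a rupture whose small thrombus has cleared would go uncounted. I therefore can't assign stress exclusively to cap breakage, or conclude that prothrombin breaks more caps. That limits the mechanistic detail but leaves the pattern intact: prothrombin adds seven positive mice with stress and none without.

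I read this as support for a two-hit process. Stress most likely precipitates disruption of vulnerable plaques, exposing tissue factor and collagen, and greater clotting capacity makes those breaks more likely to grow a persistent, visible thrombus. Raised prothrombin alone appears insufficient. Scoring broken caps with and without thrombus separately would test that division of roles.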